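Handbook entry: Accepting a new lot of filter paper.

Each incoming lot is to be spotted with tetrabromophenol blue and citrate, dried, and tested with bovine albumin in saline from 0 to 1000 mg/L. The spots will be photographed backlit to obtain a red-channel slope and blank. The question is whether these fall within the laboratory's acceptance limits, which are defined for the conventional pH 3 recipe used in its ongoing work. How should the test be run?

1. Make the citrate at pH 3. When an albumin assay in saline is being designed for sensitivity on filter paper, pH 4 is the better choice for this dye, because it gives two to three times the slope. Here the acceptance limits belong to the pH 3 recipe. A steeper line could fail good paper or disguise a weak lot.

2. Keep the recipe's citrate concentration, dye concentration and volumes. Buffer strength also changes the slope, so altering it would confuse the comparison.

3. Spot the new lot alongside paper retained from an accepted lot. This separates a paper fault from a reagent fault.

4. Apply the same standards in triplicate to both papers, and photograph them with the usual lighting and timing. The limits assume those conditions.

5. Calculate each paper's blank and slope. If the retained paper falls outside the limits, check the imaging, remake the reagents and repeat. Otherwise, accept the new lot if it meets the limits and reject it if it does not.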